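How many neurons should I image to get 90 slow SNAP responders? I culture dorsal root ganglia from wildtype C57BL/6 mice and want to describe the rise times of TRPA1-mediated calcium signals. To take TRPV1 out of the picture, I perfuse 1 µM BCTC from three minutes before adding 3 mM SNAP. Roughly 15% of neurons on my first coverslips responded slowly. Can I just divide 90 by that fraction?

Traces like yours arise because SNAP releases nitric oxide and activates two channels. TRPV1 produces the early calcium rises, and TRPA1 produces most of those beginning after about a minute. With TRPV1 blocked, you mainly see the second group.

Yield estimates can go badly wrong when a wildtype rate is applied to neurons in which TRPV1 has been genetically deleted. Those cells can lose almost all their slow SNAP responses despite still responding to mustard oil. The evidence for that is narrow, and results differ among labs and agonists, so anyone using knockouts should pilot them. Your neurons are wildtype and meet the blocker only minutes before SNAP, which largely spares the slow response. You also measured your rate under the conditions you will use. So yes, go ahead and divide.

1. Keep the dose, culture conditions and BCTC timing unchanged, and record five minutes of SNAP.

2. Make a histogram of fold changes and place the response threshold at the first dip after the background peak. Count onsets later than about one minute as slow, checking that boundary against your traces.

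3. Calculate the number of cells as k/p, where k is the number of responders wanted and p is the responding fraction. Here, 90/0.15 gives 600 neurons.

4. Add a margin, because 600 yields 90 only on average. About 750 allows for ordinary sampling variation and a few unusable traces. Spread them across cultures from several mice, and update p as you go.

5. Include the usual pharmacological control. On a few coverslips, add 100 µM AP-18 together with the BCTC to confirm that the slow signals depend on TRPA1.

6. Finish each run with a viability stimulus, then report rise times, amplitudes and the responding fraction for each animal.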